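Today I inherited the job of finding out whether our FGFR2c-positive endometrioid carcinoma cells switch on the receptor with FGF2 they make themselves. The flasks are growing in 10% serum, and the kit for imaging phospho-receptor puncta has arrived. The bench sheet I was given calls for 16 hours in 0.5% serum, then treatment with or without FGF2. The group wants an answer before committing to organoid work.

Above all, I must keep my main wells in 10% serum and run the 16-hour starvation only as a comparison. Low serum could turn down the cells' FGF2, leaving me with an empty baseline and a reassuring response to added ligand. I will therefore stain unstimulated wells from both conditions for FGF2.

Each condition needs a final 30 minutes with vehicle, 10 ng/mL FGF2, 300 nM infigratinib or the combination, all containing 5 µg/mL heparan sulfate. Then I will fix, run the assay with single-antibody controls, and score puncta per nucleus.

If starvation takes away both FGF2 and the inhibitor-sensitive baseline, yet added ligand restores the signal, I will suspect a serum-dependent loop. I would still need neutralization to name the ligand and knockdown to exclude serum as its source.

I should not assume that outcome. It rests on one cell line, and results from other groups are mixed, as some FGF loops need no serum. If my staining shows that FGF2 is retained, I can use the bench sheet as written.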